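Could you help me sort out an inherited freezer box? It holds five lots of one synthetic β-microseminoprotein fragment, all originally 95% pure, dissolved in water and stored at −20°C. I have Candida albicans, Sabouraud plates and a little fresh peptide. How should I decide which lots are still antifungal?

You'll be judging material together with whatever it has collected in storage. A trace of bound inhibitor can follow a molecule into the cleanest buffer and make it look ruined. For your fragment the probable culprit is calcium, which blocks killing, so a simple comparison with buffer could condemn good lots, even in acid with no calcium added.

EDTA can bring that killing back, so include it from the start. Test each lot at 25 µM, both alone and premixed with 25 µM EDTA. Compare the first with buffer and the second with EDTA alone, since the chelator can itself inhibit fungi. Use replicate tubes of about 10,000 cells in low-salt pH 4 buffer, and plate after four hours at 37°C. Let fresh peptide with EDTA set the pass mark.

Keep lots that pass either way, labelling those that need EDTA. Before discarding any, repeat with 50 µM EDTA and its own control.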